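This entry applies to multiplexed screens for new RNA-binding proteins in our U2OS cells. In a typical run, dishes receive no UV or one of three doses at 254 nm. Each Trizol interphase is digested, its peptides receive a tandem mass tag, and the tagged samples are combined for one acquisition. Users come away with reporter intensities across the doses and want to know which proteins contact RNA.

The natural first move is to accept proteins whose signal climbs with dose. However, free protein recovery also rises when crosslinked complexes are present, and combining tagged peptides comes too late to correct it. Record such hits as UV-enriched candidates and continue as follows.

1. Label cells by SILAC, irradiate one population, and mix equal amounts before extraction. This is the essential change, because both labels now experience the same carryover.

2. Emulsify the guanidinium-phenol suspension with chloroform and add lithium chloride in isopropanol. Alternate gentle inversion with one-minute rests at least five times. Vortex, pellet, and rinse with 95% methanol. Deplete DNA and repeat. Precipitating with methanol would also collect free protein. Adjust conditions to keep RNA while minimizing RNase-insensitive protein.

3. Calculate bound over free as S/N = (CL − nCL)/(2 × nCL), where CL and nCL are the irradiated and unirradiated intensities. The 2 counts free protein from both populations. This requires pooled cells and does not give cellular occupancy.

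4. Check purity by summing CL − nCL across proteins and dividing by total intensity. Aim for roughly 90%.

5. Rank by S/N and abundance beside known binders, since even trace proteins become significant in clean preparations. Distrust low abundance or S/N below 1, and require S/N above 3 for comparing conditions.

6. Before adding protease, run equal aliquots with and without RNase on SDS-PAGE and immunoblot. Include unirradiated material, nucleolin as a positive control and β-tubulin as a negative control, and confirm digestion with an RNA stain. RNA slows attached protein, so claim binding only when RNase strengthens the normal-mass band. Here S/N = (treated − untreated)/untreated.

7. Refer absent or unchanged bands for an independent in-cell assay, because free protein can hide a shift and rare or poorly crosslinking binders can be missed.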